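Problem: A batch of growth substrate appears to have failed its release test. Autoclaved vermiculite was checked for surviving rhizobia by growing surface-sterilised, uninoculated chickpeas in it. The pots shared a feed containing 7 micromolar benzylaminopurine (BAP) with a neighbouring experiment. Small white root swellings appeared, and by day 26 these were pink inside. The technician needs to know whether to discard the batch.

Look for infected cells in the pink swellings before discarding anything. BAP alone can give chickpea pseudonodules that turn pink with age and have peripheral vascular bundles. Neither feature proves contamination, and the pigment has not been identified as leghaemoglobin.

Stain central sections in 0.05% toluidine blue (pH 4.4) beside known infected nodules. Enlarged central cells with dark purple contents indicate infection. Several sections containing only smaller cells with clear interiors indicate a pseudonodule, however dark the walls. Leave decayed tissue unscored.

For confirmation, collect about ten intact swellings from different plants. Treat them with 1% sodium hypochlorite for five minutes, rinse, crush and plate on rhizobial medium at 28°C, processing true nodules in parallel. Put any isolates onto sterile-grown chickpea seedlings without cytokinin. Unrelated bacteria may produce colonies, so the deciding result is whether the isolates form nodules.

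Support for this colour effect is limited, so also repeat the release test with BAP and solvent-only feeds. Uninfected swellings confined to BAP pots implicate the feed, whereas infected nodules indicate contamination.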